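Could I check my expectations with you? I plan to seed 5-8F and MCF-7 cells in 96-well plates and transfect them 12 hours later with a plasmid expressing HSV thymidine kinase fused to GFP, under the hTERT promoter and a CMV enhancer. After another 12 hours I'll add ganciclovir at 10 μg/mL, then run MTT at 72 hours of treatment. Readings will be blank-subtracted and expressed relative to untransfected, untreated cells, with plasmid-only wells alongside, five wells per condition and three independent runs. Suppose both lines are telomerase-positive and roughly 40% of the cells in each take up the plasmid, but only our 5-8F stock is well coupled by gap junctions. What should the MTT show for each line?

Let's start with direct killing. Both lines should drive the promoter, so about 40% of cells can phosphorylate ganciclovir and die as they replicate their DNA. If all of those die and the others grow normally, we get roughly 60% of the control signal. Incomplete killing, or survivors growing into the freed space, pushes that higher.

Now we add the gap junctions. Phosphorylated ganciclovir can't readily cross membranes, but it does pass through these channels. With 40% of cells transfected, nearly every cell in a touching 5-8F layer has a neighbour making the toxic product, so untransfected cells die too. Poorly coupled MCF-7 cells are largely spared this. Could sparse seeding erase the difference? The cells would have to remain mostly isolated, which is unlikely at ordinary transfection densities. We just want plenty of contacts when the drug goes in, with room left to divide.

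We should also ask whether nonspecific toxicity could mislead us, since our reference cells receive neither plasmid nor drug. The plasmid-only wells show the cost of transfection in each line, so we can divide that out. Ganciclovir at 10 μg/mL is about 40 μM, which usually does little to kinase-negative cells over three days. It would have to harm 5-8F strongly and selectively to mimic the pattern, and a few drug-only wells would confirm that it doesn't.

So we expect both lines to lose MTT signal, with a much larger fall in 5-8F. As rough estimates, MCF-7 should retain 60–75% of control and 5-8F about 15–35%, both somewhat lower if transfection itself is toxic. The 5-8F loss should clearly exceed its 40% transfected fraction, as bystander killing predicts.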